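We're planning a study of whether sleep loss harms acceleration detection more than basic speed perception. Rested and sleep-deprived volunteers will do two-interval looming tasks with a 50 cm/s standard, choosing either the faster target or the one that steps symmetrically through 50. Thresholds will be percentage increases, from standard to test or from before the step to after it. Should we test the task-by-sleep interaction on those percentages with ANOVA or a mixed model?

Either model will inherit a mismatch in the scores. One describes the gap between the options, while the other describes a wider swing inside one option, which people needn't perceive to choose correctly. A scale that magnifies a threshold also magnifies any shift in it, so a general decline can pass for a selective one.

Imagine that tiredness raises the speed difference someone needs from 5 to 10 cm/s. Her ordinary threshold goes from 10% to 20%. If she does your acceleration task by comparing final speeds, she needs 45 to 55 when rested and 40 to 60 when tired. You would score those as 22% and 50%. The same loss becomes 10 points in one task and 28 in the other, which is just the interaction you're looking for. We can't assume that she uses this strategy, but comparing the changes within intervals also inflates the full step, by about 1.4 instead of 2.

Rescore before modelling. For a step that straddles the standard, the comparable threshold is (end speed − 50)/50, which gives her 10% and 20% in both tasks. Read all thresholds at one accuracy, and relegate the full step to a labelled second analysis. Then fit a mixed model to the logs of the rescored thresholds, with volunteer as a random effect, so that the interaction tests whether sleep loss raises the ratio between tasks.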